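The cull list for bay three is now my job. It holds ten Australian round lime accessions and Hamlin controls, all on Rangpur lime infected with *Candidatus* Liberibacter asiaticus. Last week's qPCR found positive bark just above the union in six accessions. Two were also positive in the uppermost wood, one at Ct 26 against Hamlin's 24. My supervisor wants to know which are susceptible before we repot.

I can't tell from wood alone. The Rangpur is probably sending bacteria upward, and dead cells amplify too. Even that Ct 26 tip could belong to a plant with clean leaves and noninfectious budwood, so nothing gets culled yet.

I'll recheck every rootstock, accepting Ct 34 or lower, then begin repeated midrib and flush tests, aiming for two years. Hamlin goes through everything too.

Before the roots decline, I'll put two 3–5 cm apical budsticks per plant onto healthy sweet orange, keeping a bit of each for qPCR. Those recipients need tipping at month three and leaf tests at months 12 and 24. My last step is cutting the scions to 5 cm above the union, to pull bacteria into fresh growth, and testing that growth on day 30.

I'll cull for repeatable leaf positives or Hamlin-like transmission. If leaves, regrowth, and recipients stay negative while Hamlin's turn positive, the accession stays as apparently resistant, with its stem DNA recorded. Since these tests could miss a faint infection, I'll keep sampling it.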